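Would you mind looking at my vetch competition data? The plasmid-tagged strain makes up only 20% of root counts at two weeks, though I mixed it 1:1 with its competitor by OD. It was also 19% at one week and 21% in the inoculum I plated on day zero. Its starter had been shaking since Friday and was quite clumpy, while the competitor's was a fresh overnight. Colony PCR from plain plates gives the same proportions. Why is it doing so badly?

Your strain is competing fine. It went in at 21% and came out at 19% and 20%, giving a competitive index (output ratio divided by input ratio) of about 0.9, where 1 means no difference. The matching colony PCR also argues against undercounting on selective plates.

The shortfall arose in the inoculum, almost certainly from the old starter. Dead cells and polysaccharide add to OD without forming colonies, and each clump gives only one colony, so equal ODs gave you about 1:4 by viable count.

For a true 1:1 next time:

1. Start both strains from fresh plates on the same day, then subculture and harvest in exponential phase, around OD600 0.3 to 0.6.
2. Wash both twice to remove antibiotic and slime, and resuspend thoroughly. If clumps persist, let them settle and use the upper suspension.
3. Measure CFU per OD unit for each strain beforehand, and mix on that basis.
4. Keep plating the inoculum, since that is what makes this run interpretable.

If fresh cultures still clump, grow the untagged parent alongside to see whether the plasmid or antibiotic is responsible.

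You can use the existing data. Calculate the index for each plant, test the log values against zero, and report the confidence interval with the measured starting ratio. You only need to repeat it for independent replication or an even start.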